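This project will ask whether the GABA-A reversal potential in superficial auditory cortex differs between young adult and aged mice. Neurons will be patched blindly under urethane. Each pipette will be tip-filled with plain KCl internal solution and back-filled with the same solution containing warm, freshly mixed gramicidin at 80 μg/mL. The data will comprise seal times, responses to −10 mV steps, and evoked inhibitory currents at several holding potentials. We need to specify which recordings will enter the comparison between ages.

**Time allowed for access.** We will use the conventional allowance of up to 60 minutes after sealing. That would be wasteful if warm, fresh, concentrated gramicidin touched the membrane from the outset, because cortical patches still above 100 MΩ after 10 minutes then reportedly remain unusable. Our tips, however, initially contain no gramicidin. It must diffuse through the plain solution before pores can form, so late access is expected and will not be grounds for exclusion.

**Inclusion.** Series resistance (Rs, in MΩ) will be computed each minute as 10 divided by the transient amplitude in nA. Cells will qualify once Rs stabilizes under 100 MΩ. We will plot its time course for all attempts to document the delay in each age group.

**Integrity.** An abrupt, persistent move of the reversal potential toward 0 mV will be classed as rupture. Deliberate break-in at the end should produce that shift in intact patches.

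**Outcome.** Uncompensated recordings will be corrected using Vm = Vcommand − 0.9 × I × Rs. Reversal potentials will be compared between ages with cells grouped by mouse.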